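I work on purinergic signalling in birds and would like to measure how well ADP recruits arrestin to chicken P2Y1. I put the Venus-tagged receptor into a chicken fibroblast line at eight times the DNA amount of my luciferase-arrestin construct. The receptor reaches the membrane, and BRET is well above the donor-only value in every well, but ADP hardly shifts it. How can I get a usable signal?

Most people would add more receptor, but that could make matters worse. If chicken P2Y1 is constitutively active, your excess has already engaged the arrestin.

Test this directly, because the evidence comes from HEK293T cells. With arrestin fixed and empty vector balancing total DNA, serially reduce receptor plasmid up to a thousandfold. Measure vehicle, 10 µM ADP and 10 µM MRS2500, an inverse agonist, throughout. Look for a downward MRS2500 response at high expression giving way to an upward ADP response at low expression. Adopt the dose with the strongest reproducible ADP gain.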